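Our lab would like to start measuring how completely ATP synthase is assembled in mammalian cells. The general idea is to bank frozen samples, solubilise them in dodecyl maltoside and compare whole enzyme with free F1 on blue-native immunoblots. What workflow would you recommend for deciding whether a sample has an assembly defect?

Build in a check on the electrophoresis. Some extracts prepared this way show an F1 band on blue-native PAGE, and any F1 that the method releases will make assembly look less complete than it is.

When you see the band, split that extract and run high-resolution clear-native PAGE beside your blue-native gel. Reproduce the clear-native method completely before adjusting it. Exclude Coomassie, use a cathode buffer with an anionic and neutral detergent mixture, and supplement the sample with one-tenth volume each of 50% glycerol and 0.1% Ponceau S. Give both methods the same 5–10 µg load on 3–12% gradient gels with 3% stacking gels.

Blot for ATP5A, as Fo antibodies won't reveal free F1, and measure F1 against holoenzyme on each membrane. Agreement points to the sample or its freezing and extraction. A smaller F1 share on clear-native points to a blue-native artefact, in which case make clear-native the first method you try for routine scoring.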